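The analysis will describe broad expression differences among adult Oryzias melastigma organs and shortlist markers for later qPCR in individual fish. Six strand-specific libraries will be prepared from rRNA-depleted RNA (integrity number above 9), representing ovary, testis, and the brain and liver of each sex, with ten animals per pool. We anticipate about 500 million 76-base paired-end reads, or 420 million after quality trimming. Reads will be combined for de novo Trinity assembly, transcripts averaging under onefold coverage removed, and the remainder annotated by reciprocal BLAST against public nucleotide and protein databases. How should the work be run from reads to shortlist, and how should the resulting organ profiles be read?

Your depth works out to roughly 70 million trimmed reads per library, which matters because de novo assembly can miss or fragment genes. To distort broad organ profiles, it would have to lose many well-expressed transcripts. With intact RNA and a combined assembly, losses should fall mainly on rare transcripts and difficult isoforms, while useful qPCR markers should assemble well. BUSCO completeness and each library's mapping rate will show whether any organ is poorly represented.

Composition also deserves a thought, since vitellogenin and choriogenin transcripts can occupy much of a female liver library and make other genes look lower. That can shift modest ratios, but is unlikely to create strong organ specificity.

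I would proceed as planned. Remove residual rRNA reads, run Trinity with the correct strand orientation, and apply the coverage filter to the combined reads so that organ-restricted transcripts survive. Annotate, quantify each library against the common assembly with Salmon or RSEM, sum isoforms to genes, and apply TMM normalisation. Shortlist abundant, confidently annotated genes with roughly tenfold or greater enrichment over the other organs, and design primers in coding sequence that distinguishes paralogues.

Read the profiles as relative abundance in each pool, treating a missing transcript as undetected. Expect the two brains to cluster together, the livers to pair despite female egg-protein expression, and ovary and testis to be distinct. Large organ differences should be dependable, while your qPCR in individual fish will establish variation between animals and test subtler sex differences.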